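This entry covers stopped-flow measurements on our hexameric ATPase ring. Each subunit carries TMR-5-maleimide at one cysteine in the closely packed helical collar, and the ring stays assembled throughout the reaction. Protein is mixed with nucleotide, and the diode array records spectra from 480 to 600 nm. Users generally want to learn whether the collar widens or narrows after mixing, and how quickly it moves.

1. Take the direction of movement from polarized fluorescence, using rings with 0.5 dye per subunit. Calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. Energy migration among neighboring dyes lowers r, so widening raises it. The 520 nm dimer band cannot settle direction, because a loosening collar may free short-tethered dyes to stack.

2. Repeat the shots at 0.05 dye per subunit. Most fluorescent rings then have a lone dye, so a flat trace argues against changes in dye mobility or direct nucleotide effects.

3. Measure lifetimes for both batches in the starting and final states, and in any intermediate you can trap. They should agree, since a shortened lifetime raises r without any widening.

4. Fit the anisotropy and A520/A554 traces separately, and quote the anisotropy rate for the collar. Stacking also depends on alignment and need not keep the same time.

5. Use the absorbance ratio only as a state marker, assigned with rings of known conformation. Increased stacking on opening has little documentation and may not occur here.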